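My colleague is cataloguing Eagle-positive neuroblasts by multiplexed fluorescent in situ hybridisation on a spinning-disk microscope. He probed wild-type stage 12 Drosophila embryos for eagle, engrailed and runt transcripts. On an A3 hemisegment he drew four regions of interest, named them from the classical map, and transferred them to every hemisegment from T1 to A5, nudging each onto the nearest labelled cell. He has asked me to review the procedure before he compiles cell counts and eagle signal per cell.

Thoracic hemisegments at this stage hold five Eagle-positive neuroblasts, whereas abdominal ones hold four. The additional cell, provisionally NB3-4, lies at the abdominal address of NB3-3, and thoracic NB3-3 is one position more lateral. His transferred outlines will therefore tend to measure NB3-4 under the wrong name and leave the real NB3-3 out. Detecting RNA does not change this anatomy, and his present markers cannot resolve the pair.

The essential revision is to detect Msh (Drop) in place of runt, alongside eagle and engrailed. Deadpan is worth any spare channel because it separates neuroblasts from their daughters.

He should then outline cells afresh in every hemisegment. After labelling the posterior, Engrailed-positive pair as NB6-4 and NB7-3, he should have three cells left in the thorax and two in the abdomen. NB3-3 is the one without Msh. NB2-4 has Msh and lies anterolateral to it, while NB3-4 has Msh and adjoins thoracic NB3-3 medially. Antibody staining can confirm the calls, with Ems marking NB3-3 and Eyeless distinguishing NB3-4 from it.

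The six thoracic hemisegments should supply thirty cells. A count of four in any of them calls for a search for overlooked or merged cells, and a fifth signal deserves a marker check before rejection. In each embryo's abdomen, he should verify that no neuroblast medial to NB3-3 expresses both eagle and Msh. Transferred outlines would also fail for a wider catalogue, since Msh-positive NB2-3 and NB5-7 have no abdominal counterparts.

His report should say whether the abdominal NB6-4 glioblast is included and give each cell's markers, as the name NB3-4 varies between maps. Support for the fifth cell remains narrow, so he should determine manually how often all five are visible. These expectations hold once delamination is complete, and should not be extended to older embryos, Hox mutants, or gnathal and terminal segments.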